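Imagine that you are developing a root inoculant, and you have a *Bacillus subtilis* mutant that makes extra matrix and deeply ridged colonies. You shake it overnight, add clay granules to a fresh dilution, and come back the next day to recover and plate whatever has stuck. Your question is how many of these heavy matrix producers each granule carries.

You might trust the granules to select them for you. But cells that abandon costly matrix can multiply quickly and lodge in their neighbors' biofilm. In wrinkly *Pseudomonas fluorescens*, two days can leave roughly a third of colonies smooth. That figure is tentative, and your *Bacillus* needs its own. So plate what goes in and what comes off. At both stages, count ridged and flatter colonies separately, and divide the flatter count by the total. Report those proportions with your ridged count, or you may credit the granules with producers they never carried.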